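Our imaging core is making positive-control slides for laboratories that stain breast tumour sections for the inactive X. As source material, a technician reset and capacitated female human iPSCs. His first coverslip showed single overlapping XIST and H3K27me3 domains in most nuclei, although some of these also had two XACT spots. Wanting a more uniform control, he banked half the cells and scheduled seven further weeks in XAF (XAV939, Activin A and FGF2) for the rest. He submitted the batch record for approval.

The extra culture should be cancelled, because it risks removing the very signals these slides must display. A recently inactivated X can go on expressing XACT. Nuclei with an XIST cloud over an H3K27me3 domain are therefore already suitable, whatever their XACT count. Seven weeks in XAF can abolish XIST, even though Wnt remains inhibited.

Production should proceed as follows.

1. Keep the first coverslip as the reference, and collect matching RNA.
2. Grow the cells in E8 only until there are enough to fix, checking XIST by qPCR every few passages.
3. Stain for all three markers at harvest, and also near three weeks if growth takes longer.
4. Record the share of nuclei that have lost both domains and show biallelic XACT. These are eroded, and a climbing share means restarting from the bank.

E8 gives only temporary protection. Its advantage is unexplained and has not been established across lines, so every lot needs its own stained slide before release.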